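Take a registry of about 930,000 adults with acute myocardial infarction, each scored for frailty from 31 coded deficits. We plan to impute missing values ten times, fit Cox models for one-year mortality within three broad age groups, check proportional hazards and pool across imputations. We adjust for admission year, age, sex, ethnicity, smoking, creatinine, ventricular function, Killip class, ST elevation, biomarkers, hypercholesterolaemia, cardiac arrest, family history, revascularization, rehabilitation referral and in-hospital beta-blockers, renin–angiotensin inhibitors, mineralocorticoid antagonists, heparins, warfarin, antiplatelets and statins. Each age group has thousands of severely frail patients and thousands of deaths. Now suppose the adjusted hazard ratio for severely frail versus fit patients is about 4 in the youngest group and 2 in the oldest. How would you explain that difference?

I would start with who the comparison patients are. A fit young adult has a very low risk of dying in the year after an infarct, so severe frailty marks a large departure from their peers. A very old patient classed as fit already faces substantial risk from ageing itself, including lost reserve that coded deficits miss. Adding recorded frailty therefore multiplies their hazard by less.

One possible worry is that Killip class, ventricular function, creatinine and the co-prescribed drugs overlap enough to destabilise the model. However, correlation among adjustment variables mainly blurs their own coefficients. It would threaten the frailty estimate only if they together almost determined frailty category, which is implausible. With thousands of deaths and severely frail patients per group, I would expect uncertainty of roughly 10% or so, far short of a twofold difference.

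Broad age groups could also let frailty stand in for age, particularly among the young, but you adjust for age within each group, and any remaining curvature should have a small effect. Adjusting for treatment and infarct severity does remove some of the routes by which frailty leads to death. That makes these conditional associations, although it gives no particular reason to expect the age gradient to be spurious.

I would therefore read the difference as real effect modification on the relative scale: severe frailty distinguishes patients more sharply when they are young, most likely because their fit peers are at such low risk. It does not mean that frailty matters less in old age. For illustration, a hazard ratio of 4 takes a 2% one-year risk to about 8%, whereas a ratio of 2 takes 20% to 36%. Report the pooled ratios with a formal test of their difference and standardised absolute risks, since the excess deaths may well be greater among the oldest patients.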